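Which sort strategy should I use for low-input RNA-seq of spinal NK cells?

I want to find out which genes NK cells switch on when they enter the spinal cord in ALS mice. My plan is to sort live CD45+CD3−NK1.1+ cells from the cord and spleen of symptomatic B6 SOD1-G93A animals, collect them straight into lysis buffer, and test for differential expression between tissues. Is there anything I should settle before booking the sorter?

Run a pilot with CX3CR1, F4/80 and NKp46 added, and find out what your sort gate contains before you lyse anything. In the cords of symptomatic SOD1-G93A mice, one panel at least picks up NK1.1 on microglia and other myeloid cells more frequently than in wildtype, even with Fc block and dead cell exclusion. Reports from other groups are mixed, which is why you need your own pilot.

If such cells reach your cord tubes, their transcripts could look like a programme that NK cells activate on entering the tissue. You cannot reliably untangle that in a bulk library.

Display the CD45+CD3−NK1.1+ events from diseased cord, control cord and spleen against CD45, CX3CR1 and F4/80. Microglia are CD45-intermediate and CX3CR1+, while the other myeloid cells of concern are CD45-high and F4/80+. Gate out whichever appear. Avoid a simple CD11b dump, which would strip mature NK cells from your libraries.

For the real sort, collect only the nonmyeloid CD3−NK1.1+NKp46+ cells from both tissues, and pool cords within each replicate if the yield is low.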